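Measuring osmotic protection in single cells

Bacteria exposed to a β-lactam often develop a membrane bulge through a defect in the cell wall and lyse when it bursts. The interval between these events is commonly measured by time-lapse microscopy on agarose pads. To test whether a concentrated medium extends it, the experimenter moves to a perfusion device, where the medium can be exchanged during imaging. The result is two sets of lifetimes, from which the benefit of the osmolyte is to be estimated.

A third set is essential. It comes from cells perfused without added osmolyte, using an identical device, flow rate, drug and medium switch. Judge protection against this set, since flow can lengthen lifetimes by itself.

The reason lies in growth. Bulge tension equals pR/2, where p is turgor and R is radius, so an enlarging bulge approaches failure, typically within a few minutes for cephalexin-treated E. coli on pads. A bulge detached by flow stops enlarging and may persist regardless of its parent's fate.

Time each bulge from a fixed radius, such as 0.2 μm, and classify it as ruptured while attached, detached or censored. A gap or independent motion marks detachment, while leaving the field or outlasting the film requires censoring. Report the fraction detached and the lifetimes with and without them. Retain detachment as a competing outcome, since dropping it selects against long-lived bulges.

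The evidence for this effect is modest, and it may not apply where bulges stay attached. Test each device by looking for radius traces that level off after separation.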